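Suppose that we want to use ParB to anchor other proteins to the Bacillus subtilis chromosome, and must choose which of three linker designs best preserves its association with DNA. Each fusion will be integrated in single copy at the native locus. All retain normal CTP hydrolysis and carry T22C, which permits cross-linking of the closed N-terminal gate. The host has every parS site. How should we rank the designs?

Unequal gene dosage is the usual concern with constructs, but integration at one locus removes it.

The convenient cysteine needs more thought, because it would report a step in getting somewhere, whereas we care about being there. Evidence of arrival can vanish while the thing that arrived remains. Newly deposited yeast histones, for example, bear an acetyl group that is probably removed so rapidly at repaired DNA breaks that deposition can go unnoticed. Total histone gives the better account.

Here the closed gate is the perishable evidence, and ParB is the thing that remains. Ranking by cross-link would understate association and could lead us to discard three good anchors.

Hydrolysis-proficient ParB yields barely detectable T22C dimer in cells, although it is strongly enriched around parS. Much of it is apparently open, presumably because hydrolysis is quicker than closure. Adding E78Q to stop hydrolysis produces plenty of dimer, but largely independently of parS. Neither allele can rank loading by this assay.

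We therefore choose ChIP-qPCR with anti-ParB serum, including unfused ParB as the reference and a strain lacking parS as the baseline. We measure recovery relative to input at parS, flanking positions and a distant locus. If the fusions spread differently, we rank them by background-subtracted ChIP-seq signal summed over each whole enriched region, ideally with a spike-in.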